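How often does a control quietly do the experiment for me? I have been reading about splicing reporters, where an insert published as neutral can carry a motif that represses a splice site. A real repressor compared with it then seems to have no effect.

A conditional Atf4 mouse offers a starker case. DNA inserted to allow later deletion of the gene already disrupts its splicing, so undeleted controls lack the protein and deletion appears to change nothing. In both cases, the reference has already moved towards the expected result.

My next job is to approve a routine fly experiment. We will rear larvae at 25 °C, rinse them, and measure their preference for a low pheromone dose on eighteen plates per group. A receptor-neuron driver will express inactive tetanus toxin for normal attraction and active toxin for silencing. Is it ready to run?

Here too, my entire baseline carries a construct that I am assuming is harmless. Any harm it does in the treatment's direction will vanish from the comparison. The inactive protein matches the neutral insert and the mouse's added DNA, in logic at least. I could call the pheromone feeble when my larvae were simply impaired.

So the plan needs amending. Inactive toxin can weaken attraction, typically only partway towards the silenced level when it does, and indirect toxicity is just a suspected explanation. I will add eighteen concurrent plates of matched UAS-TNT larvae with the empty landing site, plus driver-only controls. The empty-site group will give normal attraction. I will keep the inactive-toxin group for isolating synaptic block, while treating its score as possibly below normal.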